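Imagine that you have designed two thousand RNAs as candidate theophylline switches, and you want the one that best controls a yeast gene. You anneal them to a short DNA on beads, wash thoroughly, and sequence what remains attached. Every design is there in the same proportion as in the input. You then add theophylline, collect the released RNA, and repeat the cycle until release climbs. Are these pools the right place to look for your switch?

Ask who could have been lost at loading. In a vast random library, some aptamers tuck the docking sequence inside their own structure and disappear in the wash. Since an excellent regulator may be among them, we would normally add a ligand column and search its late rounds when strength matters most. Here, though, you counted the designs after washing, and all were retained equally well. That loss has not occurred. So carry on with your capture pools: clone them, compare normalised reporter output with and without theophylline, and confirm the leaders.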